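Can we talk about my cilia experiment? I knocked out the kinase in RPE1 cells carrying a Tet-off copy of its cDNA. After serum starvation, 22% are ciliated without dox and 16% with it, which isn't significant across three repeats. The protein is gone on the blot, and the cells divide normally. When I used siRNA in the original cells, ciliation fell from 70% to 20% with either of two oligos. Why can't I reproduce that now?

Your control is the problem: at 22% ciliation against the original 70%, the cells already look depleted before dox, leaving little room for a further drop. I'd consider these causes:

- The cDNA may not be rescuing, which is my best bet, even though the cells divide normally. Too much or too little kinase, a tag or the wrong isoform could each do it, as could tetracycline in the serum. Blot beside parental cells. Titrate dox (roughly 0.01 to 10 ng/mL) if expression is high, and try tet-free serum if it's low. If it matches, revisit the construct, including the promoter, since the kinase may need its native regulation.
- The clone may ciliate poorly regardless of the kinase. Test two or three independent clones and the Tet-off line from before the knockout.
- The assay may have drifted. Use near-confluent, mycoplasma-free cells, wash out the serum thoroughly, starve for 48 hours and stain for ARL13B plus a centrosome marker.

Start by starving parental, pre-knockout and knockout cells side by side, with and without dox, depleting the protein before starvation. Poor parental ciliation points to the assay. A pre-knockout line that improves with dox points to overexpression. If only the knockouts are low, suspect failed rescue or the clone. Then add back the kinase under its own promoter, since recovery would tie the low baseline to the kinase.

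Two oligos agreeing is encouraging, and this result doesn't overturn them. If you get the Tet-off copy alone to restore the baseline and dox still does nothing, test an siRNA-resistant rescue in the original cells to check for off-target effects.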